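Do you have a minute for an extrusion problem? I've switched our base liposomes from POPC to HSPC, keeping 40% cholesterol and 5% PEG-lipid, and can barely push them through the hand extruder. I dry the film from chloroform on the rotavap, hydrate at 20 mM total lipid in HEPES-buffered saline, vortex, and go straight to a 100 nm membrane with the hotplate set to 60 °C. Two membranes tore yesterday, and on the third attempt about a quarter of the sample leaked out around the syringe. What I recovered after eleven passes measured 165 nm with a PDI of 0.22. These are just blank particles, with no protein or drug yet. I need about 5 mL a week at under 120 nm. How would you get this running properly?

Your lipid is most likely too cold at the membrane. HSPC melts at about 53 °C, and a hotplate set to 60 leaves the block and syringes well below that setting. Cholesterol broadens the transition, but the mixture still extrudes much better hot. Going straight to 100 nm adds to the pressure.

- Get the block to a measured 65 to 70 °C, and let the loaded syringes equilibrate for ten minutes.
- Dry the film thoroughly under vacuum, then hydrate with preheated buffer at 65 °C for 30 to 60 minutes, vortexing periodically.
- Make 5 to 11 passes each through 400 and 200 nm membranes, then 21 through 100 nm, pushing slowly.
- If it's still stiff, dilute to 10 mM and add five freeze-thaw cycles, thawing at 65 °C.

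First run hot buffer through a fresh membrane and supports. A leak with buffer alone means a loose fitting or a damaged seal or syringe, which yesterday's pressure could have caused. A sudden drop in resistance during a run usually means a torn membrane.

Expect around 110 to 125 nm with a PDI near 0.1, and finish through 80 nm if you're over your limit. Five 1 mL runs a week is manageable by hand, but a jacketed, nitrogen-driven extruder would do it in one batch if you can borrow one.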